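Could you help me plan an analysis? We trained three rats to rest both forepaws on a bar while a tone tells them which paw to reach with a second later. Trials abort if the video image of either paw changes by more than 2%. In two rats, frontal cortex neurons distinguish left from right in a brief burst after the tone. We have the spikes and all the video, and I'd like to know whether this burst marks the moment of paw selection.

First find out whether the paws themselves give away the instruction. Your threshold caps movement size, but a smaller twitch can still differ between left and right trials. Its motor command or sensory feedback could produce that burst.

1. Extract each paw's luminance and centroid position from accepted trials. Reference them to frames before the tone, since a later baseline can hide an early twitch.
2. Separately for each rat, predict the instructed paw from these traces with cross-validated linear discriminant analysis, covering both tone and delay. Compare accuracy with shuffled labels.
3. Plot each paw, because only one may move, and compare its timing with the burst.
4. Check which rats have informative motion and which have the burst.

That last comparison matters most. If the burst occurs only in rats whose motion predicts the instruction, report it as possibly movement-related, although three animals cannot establish the cause. If it also occurs where motion decodes at chance, selection is better supported. Excluding muscle contraction without visible movement would still require electromyography.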